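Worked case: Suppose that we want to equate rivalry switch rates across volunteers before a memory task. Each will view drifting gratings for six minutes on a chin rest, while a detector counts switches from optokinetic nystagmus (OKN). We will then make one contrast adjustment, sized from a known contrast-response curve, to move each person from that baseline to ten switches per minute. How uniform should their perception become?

Each adjustment relies on an automatic tally to say how far someone lies from a target. Tallies that include a constant background of false events, and omit a percentage of true ones, make unusual individuals look more ordinary than they are.

Take an illustrative detector that finds 70% of switches and adds three per minute. Volunteers truly at 4 and 18 read as 5.8 and 15.6. Both receive too small an adjustment, so the slow one stays below target and the fast one above. Any later memory difference would wrongly be thought independent of switch rate.

Expect some spread to survive, then. OKN tends to overestimate slow switching and underestimate fast switching, even when it correlates near 0.9 with reference counts. The evidence is narrow, and the two errors above are only the probable explanation, so obtain your own coefficients.

Record slow and fast volunteers during reported rivalry and during replay with physical reversals. Fit OKN rate against reference rate to get slope h and intercept f, checking the slope against replay. Convert each baseline to (measured − f)/h, and confirm that corrected rates follow the identity line in held-out data before using them to set contrast.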